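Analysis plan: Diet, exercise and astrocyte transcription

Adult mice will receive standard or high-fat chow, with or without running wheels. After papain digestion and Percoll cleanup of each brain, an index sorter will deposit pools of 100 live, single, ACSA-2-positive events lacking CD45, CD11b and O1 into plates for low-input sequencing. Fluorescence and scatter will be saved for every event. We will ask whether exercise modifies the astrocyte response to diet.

Only ACSA-2-high events will enter the pools. We will separate them from intermediate events using their distinct scatter profiles, with identical criteria across all four groups. A simple positive gate would admit intermediate material containing endothelial and neuronal RNA despite our exclusions. Neuronal death offers no protection, since fragments without nuclei can register as live.

Because supporting evidence is limited, pilot qPCR will compare high-only, high-plus-intermediate and unsorted material under each diet. We will require very low Syt1, Snap25, Tie1 and Pecam1 before testing the diet-by-exercise interaction.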